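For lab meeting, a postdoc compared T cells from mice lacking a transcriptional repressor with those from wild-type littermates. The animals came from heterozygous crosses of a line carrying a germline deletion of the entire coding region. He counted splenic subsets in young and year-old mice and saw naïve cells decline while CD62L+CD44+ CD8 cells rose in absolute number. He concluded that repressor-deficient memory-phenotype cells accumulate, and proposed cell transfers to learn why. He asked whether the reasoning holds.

His reading is sound. The same flow pattern calls for suspicion in a CD4-Cre knockout, where a small number of cells keep the floxed gene and can outgrow disadvantaged mutants, turning CD44-high as they expand. These mice, however, inherited two null alleles. No T cell ever had an intact copy, so there are no undeleted cells to grow out. Routine genotyping of the animals is enough, and sorting subsets for deletion PCR would add nothing.

He should present the absolute counts by age and continue with the transfers. Dye-labeled naïve cells from young mutants and littermates can go into Rag-deficient recipients, with homing assessed at day 2 and dye dilution and CD44 assessed at days 4 to 7. This tests whether mutant cells can expand in a lymphopenic host. Because the donors lack the repressor in every tissue, it also helps show whether their T cells behave differently in surroundings that express it.

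His wording can stay as it is, since it leaves room for both altered differentiation and homeostatic expansion.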